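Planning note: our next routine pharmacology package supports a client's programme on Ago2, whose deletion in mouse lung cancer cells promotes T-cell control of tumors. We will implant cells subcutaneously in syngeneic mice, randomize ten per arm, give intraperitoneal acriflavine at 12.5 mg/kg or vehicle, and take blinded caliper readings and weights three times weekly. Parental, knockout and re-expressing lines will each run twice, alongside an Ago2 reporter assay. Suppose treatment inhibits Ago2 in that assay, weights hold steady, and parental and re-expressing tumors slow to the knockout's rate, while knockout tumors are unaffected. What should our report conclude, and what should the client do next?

My first concern is that acriflavine is promiscuous. It intercalates DNA and inhibits HIF-1, either of which could slow a tumor, and the reporter assay alone would not tie growth control to Ago2. However, an independent antitumor action should also slow the knockout, and it does not. The return of sensitivity with re-expression argues against a clonal peculiarity. Steady weights make general sickness unlikely, while randomization, blinding and two runs leave little room for measurement bias or chance.

The knockout comparison only works if an off-target effect had room to appear. Had those tumors regressed or stayed barely palpable, their lack of response would mean little. Here they have a growth rate that the treated lines converge on, so further slowing should have been measurable, although ten mice per arm could miss a modest effect. I am fairly confident in the genetic dependence.

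What I have not observed is the step from drug treatment to T cells. That comes from what deletion does, and removing a protein need not have the same consequences as inhibiting it. Matching caliper curves could conceal different mechanisms, so I risk overstating the result if I call it immune-mediated. Nor does dependence on Ago2 prove direct binding in the tumor or make acriflavine a selective compound. These points limit the wording without undermining the package.

I will run the package as planned and, given these results, report that acriflavine inhibits Ago2 reporter activity and slows tumor growth in a manner dependent on tumor-cell Ago2, at a dose causing no weight loss in this model. That supports advancing Ago2 as a drug target. The client should next compare acriflavine and vehicle in parental tumors with CD8 depletion or an isotype control, to test whether the benefit requires those T cells.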